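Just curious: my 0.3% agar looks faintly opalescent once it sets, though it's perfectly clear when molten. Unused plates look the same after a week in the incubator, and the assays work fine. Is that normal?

Yes, that's completely normal. As agar cools, its polymer chains bundle into a network that scatters a little light, so even a 0.3% gel looks faintly milky or bluish. Melting breaks up those bundles, which is why the liquid is clear. The amount of haze varies a bit with the brand and batch.

Contamination would usually show up as specks, patches or cloudiness that increases during incubation. An even haze that is unchanged after a week is just the gel, so carry on as you are.

If it ever makes faint swim rings hard to see or photograph, put the plate over a black background and light it obliquely from below or from the side.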